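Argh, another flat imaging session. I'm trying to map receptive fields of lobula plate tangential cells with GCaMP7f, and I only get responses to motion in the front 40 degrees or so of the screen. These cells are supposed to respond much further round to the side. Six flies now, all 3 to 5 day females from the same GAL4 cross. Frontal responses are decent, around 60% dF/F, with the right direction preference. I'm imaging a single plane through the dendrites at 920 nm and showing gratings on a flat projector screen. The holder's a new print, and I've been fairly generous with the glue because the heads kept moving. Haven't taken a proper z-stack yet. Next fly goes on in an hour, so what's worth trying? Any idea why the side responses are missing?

My best bet is the single plane. Tangential cell dendrites are retinotopic and their calcium signals are local, so you may be sampling only the branches that look forward. Your good frontal responses suggest the flies and indicator are fine.

- For the imaging plane, take a quick z-stack, then record from the axon or main trunk, where inputs are pooled. Side responses there settle it, and you can map the dendrites across several planes.
- Glue or the new holder could be blocking the lateral eye. Before the next fly, inspect a mounted spare from the direction of the screen's edge. Keep glue to the back rim of the head and thorax, trim any obstructing plastic, and fix the proboscis to reduce movement.
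- The flat screen may give a weak peripheral stimulus, since gratings get dimmer and finer in angular terms towards the edges. Check its reach too: 60 degrees to the side needs about 1.7 times the viewing distance from the centre. Use perspective correction, with roughly a 30 degree wavelength at 1 Hz.

If the axon also responds only frontally, move the screen or rotate the holder about 45 degrees so the recorded side faces the screen's centre. Recovered side responses implicate the display. If the cutoff stays fixed relative to the head, try the old holder with minimal glue. If that fails too, compare the dendrites in your z-stack with the same cell in EM or another driver. It's a long shot, but a driver line may stunt the arbors it labels, and all six flies share yours.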